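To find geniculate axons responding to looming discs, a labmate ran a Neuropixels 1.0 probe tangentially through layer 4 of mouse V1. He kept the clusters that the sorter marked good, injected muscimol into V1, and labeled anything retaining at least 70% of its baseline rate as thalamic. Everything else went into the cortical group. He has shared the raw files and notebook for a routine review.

Thalamocortical axons can slow to roughly one fifth of baseline under cortical muscimol, while local neurons come close to stopping altogether. A 70% requirement therefore puts typical axons in the cortical group.

Simply lowering the threshold will not fix this, since none has been validated and poorly inhibited cells also keep spiking. He should locate the stretches of probe where cortex was essentially shut down, then look there for stable-waveform units whose remaining rate and fraction of baseline stand out from adjacent cells.

He also needs to restore the small and multiunit clusters. For each, he should average up to 50,000 raw spikes across the probe, correct sampling offsets, and limit the color scale to about 5 µV. The signature is a fast deflection trailed by a peak more than 1 ms long and more than 10 channels wide. Together with surviving activity, that earns a provisional axon label.

Experience elsewhere is mixed, so he should test those labels in his next recording. Geniculate tetrodotoxin (100 nL, 100 µM), given after muscimol, should eliminate the survivors' spikes.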